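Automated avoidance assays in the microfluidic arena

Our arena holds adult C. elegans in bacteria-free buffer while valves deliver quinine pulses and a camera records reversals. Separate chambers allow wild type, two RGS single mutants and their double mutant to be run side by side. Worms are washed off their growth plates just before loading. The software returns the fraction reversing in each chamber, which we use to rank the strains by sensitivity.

Most people would first load all strains, let them settle for 30 minutes and deliver one pulse. However, settling is time off food, during which RGS mutants can change from apparently defective to hypersensitive. On plates, rgs-2 and rgs-3 singles switch by about 30 minutes and the double at 45 to 60, so simultaneous testing can still invert the ranking.

1. Start the clock at the first wash, because deprivation begins there.
2. Test every genotype at 10, 30, 45 and 60 minutes to catch each switch. Use fresh loads so that adaptation cannot interfere.
3. Include wild type in every run, since its avoidance declines too.
4. Deliver buffer, dilute or strong quinine, starting with 1 and 10 mM, to distinguish hypersensitivity from response failure.
5. Collect at least 40 animals per condition across three days, which resolves roughly 20 percentage points.
6. Plot mutant minus time-matched wild-type fractions and test the genotype-by-time interaction, because rankings may change.
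7. Extend rising curves and confirm chosen times with new animals, as the plate timings are provisional and may shift in a chip.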